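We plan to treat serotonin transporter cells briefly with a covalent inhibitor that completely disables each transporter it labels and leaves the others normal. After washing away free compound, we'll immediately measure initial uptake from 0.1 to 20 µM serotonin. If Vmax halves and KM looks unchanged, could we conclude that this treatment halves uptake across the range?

You would be inferring uniform inhibition from a steady-looking KM, which can be risky when substrate changes the target's conformation. Serotonin increases the inward-facing population, so a reversible inhibitor preferring that state occupies more transporters as serotonin rises. The telltale drop in KM can vanish within the error bars.

For that to happen, however, occupancy has to be adjustable during uptake. Yours is fixed before serotonin arrives: the bound compound cannot leave, and no free compound remains to bind. You simply have fewer working transporters, each with normal kinetics. So yes, fit the curves as usual and conclude that this treatment removes about half the uptake throughout the range.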